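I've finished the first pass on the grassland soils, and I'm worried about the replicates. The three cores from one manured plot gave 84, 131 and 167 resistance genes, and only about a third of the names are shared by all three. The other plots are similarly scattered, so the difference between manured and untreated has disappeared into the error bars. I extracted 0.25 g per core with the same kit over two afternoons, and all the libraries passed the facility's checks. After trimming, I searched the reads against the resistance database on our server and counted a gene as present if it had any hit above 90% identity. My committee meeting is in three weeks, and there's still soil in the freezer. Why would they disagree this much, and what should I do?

My best bet is the counting rule. With one hit enough for presence, rare genes come and go with sequencing depth, and reads from one gene scatter across near-identical database entries. Real patchiness in the manure comes next, then an extraction day effect.

Plot gene count against trimmed read count, coloured by extraction day, and check the unshared names. If they rest on one or two reads, it's sampling noise. If they're sibling alleles, it's database redundancy. Well-covered, unrelated genes confined to one core suggest real patchiness.

Then cluster the database at 90% identity with CD-HIT, require alignments of at least 75 bp or 25 amino acids, and count each read pair once. For richness, subsample to equal depth and require reads across at least half the gene. Few soil genes may pass, so make your main result abundance per 16S copy, summed by drug class, using all reads without that coverage filter. Treat plots as your replicates, with cores nested within them.

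Leave the soil frozen for now, since reanalysis takes days and resequencing could miss your meeting. If counts remain sparse or patchy, homogenise each core, pool three extractions, and run qPCR for sul1, tet(W), erm(B) and 16S, which is more sensitive and feasible in three weeks.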